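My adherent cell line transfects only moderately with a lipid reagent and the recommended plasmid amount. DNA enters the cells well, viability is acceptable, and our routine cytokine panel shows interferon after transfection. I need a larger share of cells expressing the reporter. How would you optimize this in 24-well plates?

The usual response is to add DNA, but in cells that already take it up and make interferon, more may strengthen defenses that suppress expression. The best dose could be around a tenth of the standard one.

Keep your lipid volume constant and step down through 1, 0.5, 0.25, 0.1 and 0.05 µg per well in triplicate. Skip carrier, which would put foreign DNA back. Measure the expressing share on days one and two, and keep the smallest dose among the best performers. Evidence across lines is sparse, so trust your own curve.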